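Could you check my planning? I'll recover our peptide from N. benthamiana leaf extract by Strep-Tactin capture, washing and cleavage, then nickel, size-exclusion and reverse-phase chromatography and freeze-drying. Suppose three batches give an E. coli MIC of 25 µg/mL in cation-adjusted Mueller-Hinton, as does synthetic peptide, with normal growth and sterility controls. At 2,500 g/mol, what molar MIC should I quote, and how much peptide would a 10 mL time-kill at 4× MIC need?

The conversion only makes sense if the inhibition belongs to the peptide, so I'd first consider whether anything from the leaves could be contributing. Nicotiana contains alkaloids, phenolics and defence proteins, and a crude extract might well slow bacterial growth. To matter here, though, one of those would have to follow your peptide through two affinity steps, a size separation and reverse phase, and still be present at an inhibitory concentration in all three batches. That is very unlikely. More decisively, the synthetic peptide has never been near a leaf and gives the same MIC. With the growth and sterility controls behaving normally, I'm comfortable assigning the activity to the peptide.

For the molar value, 25 µg/mL is 25 mg/L, or 0.025 g/L. Dividing by 2,500 g/mol gives 0.00001 mol/L, which is 10 µM. Checking that backwards, a 1 µM solution of this peptide contains 2.5 µg/mL, so ten times that returns your measured value.

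For the time-kill, four times the MIC is 100 µg/mL, or 40 µM. A final volume of 10 mL therefore contains 1,000 µg, which is 0.4 µmol. If you make a 10 mg/mL stock, you would add 100 µL to 9.9 mL of inoculated broth, and give the growth control the same volume of solvent. Keep the same cation-adjusted Mueller-Hinton so that the MIC carries over. Each treated replicate needs that full amount, so a triplicate experiment uses 3 mg, and setting aside roughly 3.5 mg would cover pipetting losses.

Quote the MIC as 10 µM (25 µg/mL), and use 1 mg of peptide for each 10 mL time-kill culture at 4× MIC.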